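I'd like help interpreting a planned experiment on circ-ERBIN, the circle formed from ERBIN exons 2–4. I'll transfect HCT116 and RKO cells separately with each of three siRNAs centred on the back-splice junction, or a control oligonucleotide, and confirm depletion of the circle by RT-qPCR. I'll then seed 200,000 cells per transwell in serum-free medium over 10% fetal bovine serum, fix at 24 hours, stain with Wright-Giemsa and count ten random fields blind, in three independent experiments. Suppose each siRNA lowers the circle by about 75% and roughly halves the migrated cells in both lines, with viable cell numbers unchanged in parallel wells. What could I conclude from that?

I first wonder what else these siRNAs could bind. Each half of the junction also occurs in linear ERBIN mRNA, whose protein could affect migration. But a centred siRNA has only about ten contiguous matching bases at either linear site, which is generally too little for efficient Argonaute cleavage. Seed-mediated repression of other messages is possible, and junction siRNAs necessarily overlap. Still, shifting them by a few bases changes their seeds, so all three would have to halve migration coincidentally in both lines. That seems much less likely than an effect of their shared target.

Next I consider the transfection itself. Lipid and duplex RNA can stress cells, and serum withdrawal could add to that. However, the control goes through the same handling, and explaining a twofold difference through death or slower growth would require a substantial change in viable numbers. The parallel wells show none.

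Then I look at the membrane, serum, fixative and stain. Serum coats the membrane and promotes attachment as well as attracting cells, and its gradient fades over 24 hours, but that applies to every well. Fixation, rinsing and wiping the upper surface can lose cells, yet I see no reason for them to remove half of the knockdown cells selectively. Wright-Giemsa stains nuclei regardless of circle abundance, and counting cells avoids confusing reduced spreading with reduced number. Altered attachment could contribute to crossing the membrane, but that would be part of the migration phenotype.

I would conclude that circ-ERBIN supports serum-directed transwell migration in HCT116 and RKO cells, with about 75% depletion roughly halving migration without reducing viable cell numbers. Measuring linear ERBIN with primers outside exons 2–4 and rescuing with an siRNA-resistant circle would strengthen that attribution. The result would not yet establish a mechanism, matrix invasion or metastasis.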